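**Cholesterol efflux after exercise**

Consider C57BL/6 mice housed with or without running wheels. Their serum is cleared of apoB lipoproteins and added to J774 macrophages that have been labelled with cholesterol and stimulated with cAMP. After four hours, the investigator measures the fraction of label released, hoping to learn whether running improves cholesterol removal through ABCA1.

The serum comes from mice, which changes what the measurement means. Of a typical 10-12% release, ABCA1 contributes only about 1 percentage point (range 0-2). Reasoning from human serum can overestimate this portion severalfold. Scarcer pre-beta HDL is one untested explanation.

To estimate the portion, measure every sample on unstimulated cells as well, and calculate blank-corrected efflux with cAMP minus that without. Compare these differences between runners and controls, because totals mostly reflect other pathways. The same subtraction checks the expected range, which remains provisional.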